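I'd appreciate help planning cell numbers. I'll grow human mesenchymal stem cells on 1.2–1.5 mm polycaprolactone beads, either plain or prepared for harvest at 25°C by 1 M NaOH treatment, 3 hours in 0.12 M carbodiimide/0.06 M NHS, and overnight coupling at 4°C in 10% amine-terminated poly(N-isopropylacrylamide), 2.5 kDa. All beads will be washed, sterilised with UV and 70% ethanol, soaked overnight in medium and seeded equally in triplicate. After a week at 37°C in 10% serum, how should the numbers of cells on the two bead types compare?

Thermoresponsive harvesting was developed on thin poly(N-isopropylacrylamide) layers grafted to culture polystyrene. It relies on the layer being thin and sufficiently dehydrated at 37°C for serum adhesion proteins to adsorb. Thick or very dense layers can resist cells even when warm, so the question is whether these beads would carry such a layer.

A 2.5 kDa chain has about 22 repeat units and is only roughly 5–6 nm long when fully extended, well below the tens of nanometres at which adhesion usually suffers. Short chains can have a higher transition temperature and remain partly hydrated, but coupling ready-made chains to hydrolysed polyester rarely gives a brush dense enough to exclude protein. The overnight soak and 10% serum should supply an adhesive surface.

Polycaprolactone also differs from polystyrene in being etched by NaOH. This adds carboxyl groups and roughness, which tend to help attachment to an otherwise hydrophobic material, without appreciably changing the diameter of millimetre beads. Available area should thus remain similar.

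The sensible planning assumption is comparable cell numbers on both bead types after a week, with the treated beads possibly somewhat ahead and no allowance needed for a coating penalty. Each bead offers roughly 0.045–0.07 cm², or about 1,000–2,000 cells if confluent. Medium changes and washes should be kept warm to avoid premature release, and growth should be compared by an assay on the beads, since the yield after cooling also reflects detachment efficiency.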